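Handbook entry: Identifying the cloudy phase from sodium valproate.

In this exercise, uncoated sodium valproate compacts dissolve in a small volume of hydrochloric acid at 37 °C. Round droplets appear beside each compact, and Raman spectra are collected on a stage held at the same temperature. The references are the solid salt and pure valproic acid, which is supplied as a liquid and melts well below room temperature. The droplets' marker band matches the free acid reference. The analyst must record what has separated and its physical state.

Assign the droplets as a liquid rich in valproic acid, using the ordinary reference comparison.

A matching band can mislead when a drug separates below its melting point. Such droplets are supercooled and may crystallize into a polymorph missing from the references, keeping both their shape and the liquid's band position. Those samples need a separate test for crystalline order across locations and times. Valproic acid at 37 °C is well above its melting point, so the liquid is its stable state and there is no driving force for crystallization.

1. Record the salt and free acid references with the settings used for the samples. Keep the liquid at 37 °C, because temperature can slightly alter band positions and widths.

2. Collect a spectrum of the medium alone. This shows which features come from water and the sample holder.

3. Measure several droplets promptly in a covered cell. Covering limits evaporation, which would change the composition. Focus inside each droplet and away from the compact, so that undissolved salt does not contribute.

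4. Compare the marker band with both references and look over the remaining spectrum for salt or contaminants. The question here is chemical identity, which these references can settle.

5. Measure pH whenever you sample. Dissolving salt consumes acid, and a rising pH can ionize the drug and redissolve the droplets. The reading helps explain any fading of the cloudiness.

6. Repeat with a fresh compact to check reproducibility, then enter the assignment with its temperature and pH. A suitable entry is: "The separated phase is a liquid rich in valproic acid, identified by Raman comparison with the neat liquid."

No diffraction or other search for crystals is required for these droplets. The spectrum establishes what they contain, and the compound's known melting behavior establishes their state.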